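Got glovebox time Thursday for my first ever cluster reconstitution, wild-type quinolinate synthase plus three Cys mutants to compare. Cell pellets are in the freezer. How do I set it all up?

I'd purify all four proteins before Thursday and reconstitute them side by side, keeping some wild type back in case you need a second try. Aim for 5 to 10 mg each in 50 mM HEPES pH 7.5, 150 mM NaCl and 10% glycerol, without imidazole, phosphate or EDTA. Save an as-purified aliquot and spectrum of each, with matched air exposure, since reconstitution can refill a weakened site and hide differences between mutants.

By Wednesday, sparge your buffer and water with nitrogen for an hour and leave them loosely capped in the box, along with tubes, tips, desalting columns and a sealable quartz cuvette. Bring in DTT, ferrous ammonium sulfate and sodium sulfide as weighed solids. Dissolve them on the day, DTT at 100 mM and the others at 10 mM in water. Keep sulfide away from acid, which releases toxic gas.

On Thursday, let small, concentrated protein aliquots stand open in a cold block in the box for an hour. Dilute to 50 to 100 µM in anaerobic buffer, add 5 mM DTT and wait 30 minutes. Add five equivalents of iron in small portions with gentle mixing, wait ten minutes, then add five of sulfide over about 15 minutes. Leave for two to three hours, or overnight if chilled. Clear yellow-brown is good. Black or cloudy usually means iron sulfide or precipitated protein, so do wild type first and slow down or use less if that happens.

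Spin, desalt into anaerobic buffer and scan from 250 to 700 nm in the sealed cuvette. Expect a broad band near 400 to 420 nm, with an extinction coefficient of roughly 15,000 per molar per centimeter for the single [4Fe-4S] cluster. Save samples for iron, sulfide and protein assays, because mutants can turn brown from nonspecifically bound iron. Three to four irons per wild-type monomer is a good result.

Assay activity anaerobically that day if possible, and freeze the rest in sealed, single-use aliquots in liquid nitrogen. If a single mutant resembles wild type, that cysteine could still be a ligand, which you can test later with double and triple substitutions.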